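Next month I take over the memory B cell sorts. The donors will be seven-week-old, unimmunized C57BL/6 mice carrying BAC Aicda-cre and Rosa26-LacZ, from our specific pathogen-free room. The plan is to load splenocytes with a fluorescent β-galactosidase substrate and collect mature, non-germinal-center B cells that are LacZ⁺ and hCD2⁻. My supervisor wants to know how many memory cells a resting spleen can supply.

I can't equate that yield with memory. In mice like these, labeling starts before maturity, and splenic transitional T2 cells are positive about as often as mature B cells. Gating out transitional cells wouldn't remove any labeled naive descendants. Since not every lab sees the same pattern, I'll first compare CD93⁺ T2 and mature labeling in three of our donors, with a Cre-negative littermate defining positivity. If T2 labeling is substantial, I'll insist on separate evidence of memory, starting with switched isotypes or memory markers, even though some real memory cells may be discarded.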